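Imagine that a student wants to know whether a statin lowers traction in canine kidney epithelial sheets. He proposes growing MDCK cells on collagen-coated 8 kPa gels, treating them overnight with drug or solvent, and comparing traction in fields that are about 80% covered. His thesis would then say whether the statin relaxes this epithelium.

**1. What is the most important change to make?**

He should measure solvent and statin cultures at 100% coverage as well as 80%. Two seeding densities from one passage, on one gel batch, let him image all four conditions on the same day after equal exposure.

**2. Why isn't one matched coverage enough?**

It supports a conclusion about that state alone. In a ureteric bud line on 25 kPa gels, cells given U0126 pull more weakly than controls near 80% yet more strongly at 100%. Their own traction stays level, while that of controls is nearly threefold lower in closed sheets. Such a reversal is neither established nor excluded for statin-treated MDCK cells, and the four conditions are his check.

**3. How should he reach his conclusion?**

He should calculate root mean square traction over the cell-covered area and plot the four absolute values without pooling, to see which group varies. Cell counts per area will show whether crowding also differs. He should report each coverage, and write that the statin lowers traction across both only if both comparisons agree.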